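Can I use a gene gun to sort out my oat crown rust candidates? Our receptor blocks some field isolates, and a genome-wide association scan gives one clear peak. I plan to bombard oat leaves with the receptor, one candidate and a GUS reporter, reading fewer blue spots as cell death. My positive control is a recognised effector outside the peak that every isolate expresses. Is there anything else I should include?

Association finds only what varies, so your shared trigger is invisible and the peak may encode a suppressor. Your pairs would give it no death to prevent. Keep them, but from the start also bombard receptor plus trigger plus each candidate, using alleles from blocked and colonising isolates. Hold trigger dose and total DNA constant, and include receptor-free controls. Compare spot counts with receptor plus trigger. If only the colonising allele restores spots, even partly, and neither changes the receptor-only baseline, you have evidence of suppression.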